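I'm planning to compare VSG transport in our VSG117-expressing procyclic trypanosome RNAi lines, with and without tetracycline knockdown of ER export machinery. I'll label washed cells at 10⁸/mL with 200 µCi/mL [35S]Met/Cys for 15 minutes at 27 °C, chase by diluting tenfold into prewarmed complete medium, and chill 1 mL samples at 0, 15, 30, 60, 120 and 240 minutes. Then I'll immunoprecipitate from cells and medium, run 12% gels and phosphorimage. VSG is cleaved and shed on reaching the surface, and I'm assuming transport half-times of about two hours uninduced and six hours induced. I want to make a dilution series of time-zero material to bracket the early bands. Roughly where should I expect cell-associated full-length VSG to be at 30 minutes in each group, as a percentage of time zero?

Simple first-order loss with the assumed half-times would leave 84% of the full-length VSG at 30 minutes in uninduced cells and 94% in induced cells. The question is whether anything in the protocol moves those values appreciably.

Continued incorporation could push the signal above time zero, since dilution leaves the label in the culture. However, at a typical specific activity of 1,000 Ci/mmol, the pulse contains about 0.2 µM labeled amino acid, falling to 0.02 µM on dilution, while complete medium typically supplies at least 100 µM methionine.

That comparison describes the medium, however, and leaves untested how quickly label already inside the cells is used up. The margin is small. Induced cells are predicted to lose only 6% by 30 minutes, so a similarly small gain after time zero would cancel the loss, and anything more would put the band above a series that ends at 100%.

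Reasoning shows that this is possible, but cannot say how long labeling lasts. It has been found only by experiment, and on limited evidence, that, in some VSG-expressing procyclic RNAi lines, incorporation continues for up to 30 minutes after dilution and the signal initially rises. A lingering internal pool is the suspected cause, and not every line does it.

With this protocol, allow for both groups to be near or above 100% at 30 minutes, with induced cells the more likely to exceed it because they export less. An exact percentage cannot be forecast. Collect extra time-zero material from each group and load 50, 75, 100, 125, 150 and 200% equivalents, with the top point serving as headroom. In the first run, add the cell-associated and shed signals at 0, 15 and 30 minutes. A rising total would reveal continued labeling and show that the early bands cannot be read as transport alone.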